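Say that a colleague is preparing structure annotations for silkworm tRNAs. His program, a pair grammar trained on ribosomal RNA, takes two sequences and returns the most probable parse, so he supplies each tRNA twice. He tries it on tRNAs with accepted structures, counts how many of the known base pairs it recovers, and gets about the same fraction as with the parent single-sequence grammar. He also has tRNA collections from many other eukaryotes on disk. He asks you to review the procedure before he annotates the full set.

These annotations would contain too many base pairs, and his test would not reveal it. When such a grammar aligns a tRNA to itself, it predicts about a fifth more pairs with no net gain in correct ones. Sensitivity, the only thing he measures, stays about level. Positive predictive value (PPV), the share of predicted pairs that are right, drops by roughly 10 percentage points.

The review should ask for four changes.

First, he should search his other collections for a homolog of each tRNA at 55–80% identity. This matters most, since he can expect both sensitivity and PPV to be about 20 points higher than with single-sequence folding. The closest relative may be a poor choice, as sensitivity gains are slight at best above 90% identity.

Second, he should make the benchmark fair by training both grammars on the same structures and scoring only the target tRNA. After pooling counts across targets, he should divide correct pairs by reference pairs for sensitivity, and correct pairs by predicted pairs for PPV. The two belong in separate columns. Dividing sensitivity by PPV then tells him how many pairs he predicts for each reference pair.

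Third, he can check his own model by folding the known tRNAs alone and against themselves, then bootstrapping both measures by resampling targets. A fall in PPV alone means that it overcalls and should not be given identical partners. If neither measure falls, there is no sign of the bias and he can proceed. A sharp fall in sensitivity calls for inspecting the implementation. Without this check, he should avoid identical partners.

Finally, he should rewrite the annotation script so that each silkworm tRNA is folded with a moderately diverged homolog wherever one exists. Any tRNA whose only partners are exact copies should be folded alone.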